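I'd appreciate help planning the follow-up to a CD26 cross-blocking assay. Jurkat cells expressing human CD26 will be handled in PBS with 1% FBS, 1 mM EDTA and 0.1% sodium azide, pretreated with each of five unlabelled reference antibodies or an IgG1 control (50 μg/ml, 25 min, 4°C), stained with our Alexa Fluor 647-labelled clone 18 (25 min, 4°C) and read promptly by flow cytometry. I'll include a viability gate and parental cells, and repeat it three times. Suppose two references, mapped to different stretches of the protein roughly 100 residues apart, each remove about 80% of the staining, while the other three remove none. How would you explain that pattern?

Clone 18 most likely binds at or near a patch where the two reference epitopes lie close together on folded CD26.

Residues 100 apart in sequence can be neighbours in space, and a Fab footprint is roughly 2–3 nm across, with the rest of the IgG obstructing a wider area. Both references could therefore hinder clone 18 without sharing its contact residues. An induced conformational change is possible but less economical.

Could the references instead be removing CD26 from the surface? That would require substantial internalisation or shedding in under an hour at 4°C with azide, which is very unlikely. The three non-blockers also argue against a general effect of antibody coating. The residual 20% fits incomplete occlusion or some exchange during staining.

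For the follow-up, place both mapped stretches on the CD26 structure, run the blocking in reverse, and test whether the two references block each other. Then locate clone 18's contacts using human–rat chimeras or point mutants, with a non-competing antibody to confirm surface expression.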